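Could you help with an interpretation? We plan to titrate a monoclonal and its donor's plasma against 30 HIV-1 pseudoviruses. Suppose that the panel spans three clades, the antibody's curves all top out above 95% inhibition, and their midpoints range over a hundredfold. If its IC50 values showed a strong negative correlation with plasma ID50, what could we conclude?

Your analysis gives a value only to responses that clear a set bar, and bars like that can exclude real positives. Screening cells for extra CRY1 protein, for example, can discard working clones, possibly because this repressor lowers its own abundance. In neutralization, the casualties are curves that plateau below 50%, which make an antibody look falsely narrow and call for scoring at 20% inhibition.

Your curves all approach complete inhibition, so no virus is excluded and IC50 is the right measure. Report the Spearman correlation as planned, and conclude that it supports, without proving, a specificity shared by antibody and plasma.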